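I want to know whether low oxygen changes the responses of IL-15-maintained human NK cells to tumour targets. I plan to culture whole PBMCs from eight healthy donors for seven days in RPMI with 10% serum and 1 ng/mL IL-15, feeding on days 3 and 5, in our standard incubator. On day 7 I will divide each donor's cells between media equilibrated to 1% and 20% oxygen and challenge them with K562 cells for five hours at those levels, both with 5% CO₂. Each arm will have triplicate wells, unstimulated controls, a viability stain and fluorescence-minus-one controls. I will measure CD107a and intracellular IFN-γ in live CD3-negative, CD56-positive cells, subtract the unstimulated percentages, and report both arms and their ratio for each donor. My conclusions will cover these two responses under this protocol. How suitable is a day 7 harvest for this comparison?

Each donor's cells share one culture until the final split, so whatever drifts during the week will be common to both oxygen arms. Changes in NK frequency, loss of monocytes and variation between donors could alter the size of the response, but should not create a difference between paired wells. Gating on live CD3-negative, CD56-positive cells also keeps surviving T cells out of the denominator.

A week in the standard incubator means I am testing an abrupt fall in oxygen in cells accustomed to nearly atmospheric levels. That would be a problem if I wanted to describe NK cells adapted to a tumour, but my claim is limited to this five-hour challenge. Similarly, another harvest day might give a different effect size without making the day 7 result wrong. A week also gives the cells time to become IL-15-maintained in a meaningful sense, whereas an early harvest would partly reflect recovery from isolation.

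What I have taken on trust is that they will still respond well by then. At 1 ng/mL, IL-15 should support survival with only modest activation, and in whole PBMCs the NK cells share it with memory T cells. Feeding on days 3 and 5 makes severe depletion less likely, although the challenge comes two days after the last feed. The viability stain will tell me that the cells are alive, but not that they remain responsive.

I expect CD107a to be readily measurable, since K562 is a strong stimulus. IFN-γ is less certain because it usually needs more priming. If it barely exceeds the unstimulated value at 20% oxygen, there will be little room to see suppression, and subtracting background will leave an unstable ratio. Fortunately, my planned controls will expose that directly, and reporting both arms will keep a small denominator from being hidden. A full time course would mostly answer a different question.

I am fairly confident that day 7 is suitable, and I will keep it. I will run the first two donors ahead of the rest and confirm that both responses at 20% oxygen stand clearly above background before committing the remaining six.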